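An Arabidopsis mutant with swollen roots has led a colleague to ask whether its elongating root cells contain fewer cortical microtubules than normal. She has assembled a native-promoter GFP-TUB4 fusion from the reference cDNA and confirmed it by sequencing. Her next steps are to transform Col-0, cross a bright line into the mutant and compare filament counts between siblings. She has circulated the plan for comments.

Tagging unaltered tubulin under its own promoter is the customary choice, but wild-type GFP-TUB4 remains cytosolic in roots despite labelling shoots. She could finish months of crossing with little to count in either genotype, or mistake poor incorporation for microtubule loss. Picking a brighter line is unlikely to help, and 35S expression makes seedlings grow and survive less well.

The essential revision is to use TUB4 carrying alanine in place of Thr166, which incorporates far better into root microtubules. I suggest this order of work.

1. Keep about 1.5 kb of TUB4 upstream sequence and put GFP at the N-terminus of the full-length cDNA. Introns and special linkers are unnecessary.
2. Make T166A, taking tubulin's initiator methionine as residue 1. Do not substitute T166D, which acts like wild type, or S314D or T366D, which shift the fusion into the cytoplasm.
3. Image elongating root cells from around ten independent transformants, ideally with the original fusion alongside. Choose clear filaments against a dim cytosol.
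4. Compare root elongation, skewing and cell-file twisting with untransformed plants before crossing. Normal growth has only been described qualitatively, and a marker that twisted roots would confuse her phenotype.
5. Calculate density as the number of filaments crossing a transect of the cell divided by the transect's length.
6. Verify that GFP peaks overlap an independent microtubule label. Staining both genotypes with a tubulin antibody will show whether a low count reflects fewer microtubules or just less incorporated reporter.

If the mutation turns out to involve NEK6 or tubulin phosphorylation, she will need another marker as well. NEK6 phosphorylates Thr166 in vitro, so removing that site might mask the effect she wants to see. Extending the project to shrinkage or catastrophe rates would also require an independent marker, because this reporter has not been shown to preserve normal dynamics.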